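Two separate patches on a fragment of the cell protein Alix grip the viral protein Gag. When a mutation spoils one grip, fishing either protein out of a cell extract still brings the other along. The damage appears when the test is repeated with Gag that lacks the second attachment site.

More generally, when either of two supports can sustain a result, you may have to withdraw one to see that the other has failed.

Exercise

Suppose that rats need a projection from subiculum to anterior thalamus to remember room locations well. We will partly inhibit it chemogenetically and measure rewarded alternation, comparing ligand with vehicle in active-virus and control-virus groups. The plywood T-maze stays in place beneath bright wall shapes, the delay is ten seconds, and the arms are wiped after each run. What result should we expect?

Solution

The score counts correct choices however they are reached, so an intact strategy can mask a weakened one. Memory for the room is the spoiled grip, and alternation is the binding test. The second grip is probably memory for the arm itself, since wiping reduces smell but leaves grain and joints. Expect a small or undetectable deficit, even though the projection matters.

Unlike a binding site, these cues can't readily be deleted, so make them unreliable. Plan an additional condition on a symmetrical cross maze with north blocked. After the sample, remove the rat and rotate the maze 90° or 180°, unpredictably clockwise or counterclockwise. Block the new north arm, start from the new south arm, and reward the opposite room location from the sample. Mix the angles, because constant half-turns would teach rats to revisit the same physical arm. Give at least four drug-free sessions of this before testing.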